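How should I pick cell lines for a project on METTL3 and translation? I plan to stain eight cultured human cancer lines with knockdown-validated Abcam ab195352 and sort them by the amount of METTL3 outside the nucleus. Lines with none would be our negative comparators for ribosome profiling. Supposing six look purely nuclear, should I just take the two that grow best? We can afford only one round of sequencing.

Cultured cells stained with ab195352 can look purely nuclear even when they contain plenty of cytoplasmic METTL3. The antibody largely fails to show that pool by immunofluorescence, and its knockdown credentials establish specificity alone. Your supposed negatives could thus contain just what you meant to exclude, which would undermine the whole sequencing comparison.

Build the shortlist this way instead. Image all eight lines with Proteintech 15073-1-AP at 1:100, which picks up METTL3 on both sides of the nuclear envelope. Give each line a METTL3 knockdown control, and credit cytoplasmic fluorescence only when it declines in that control.

Next, fractionate the candidates and blot nucleus and cytoplasm. Your Abcam antibody sees both pools in that format. Strike a line off the negative list if its clean cytoplasmic fraction has a clear band, however empty the picture looks. In lines that transfect, add anti-Myc staining of Myc-tagged METTL3 as further confirmation.

Spend the sequencing budget on the highest and lowest lines by 15073-1AP staining and fractionation together, using growth rate only to break ties.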